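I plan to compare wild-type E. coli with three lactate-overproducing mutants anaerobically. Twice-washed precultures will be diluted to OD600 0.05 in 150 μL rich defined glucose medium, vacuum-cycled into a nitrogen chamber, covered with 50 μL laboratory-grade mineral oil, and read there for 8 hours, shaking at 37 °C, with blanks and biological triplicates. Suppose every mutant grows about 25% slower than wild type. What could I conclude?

A mineral oil overlay floats on the medium, limiting evaporation and slowing gas exchange, while the nitrogen chamber keeps the cultures anaerobic. The oil consists of saturated hydrocarbons that are almost insoluble in water, and E. coli does not use them as a carbon source.

Could the oil itself nevertheless change growth? It would have to release something inhibitory or extract something the cells need. Laboratory-grade oil has very little to release, and glucose, amino acids, salts and lactate stay in the aqueous phase. Every strain also gets the same 50 μL, so to create your result the oil would have to slow all three mutants by a quarter relative to their parent. Nothing about redirecting fermentation towards lactate suggests that sensitivity. Any constant optical contribution is removed by blanks carrying the same overlay.

You could therefore conclude that the three mutants have a real growth disadvantage under anaerobic conditions in this medium. A 25% lower rate means a doubling time about a third longer, so if wild type doubled in 45 minutes, the mutants would take about 60. That is well beyond the usual scatter of exponential-phase fits, and biological triplicates should resolve it. Fit the blank-corrected exponential portion for each replicate and report the rates with their uncertainty.

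The result also makes physiological sense. Mixed-acid fermentation can yield up to about three ATP per glucose because acetate formation supplies an extra one, whereas fermentation entirely to lactate yields about two. The curves alone would not establish that mechanism, but the same slowdown in all three mutants fits a growth cost of diverting carbon to lactate.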